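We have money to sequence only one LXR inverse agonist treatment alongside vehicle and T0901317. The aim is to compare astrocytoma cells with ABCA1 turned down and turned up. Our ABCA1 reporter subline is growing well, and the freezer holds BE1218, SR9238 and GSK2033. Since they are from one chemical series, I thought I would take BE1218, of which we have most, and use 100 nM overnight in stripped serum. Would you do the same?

I would let the reporter choose, because BE1218 could give you a second induced sample. Despite its published label, it can partially activate ABCA1 in astrocytoma cells, while SR9238 and GSK2033 suppress it. Members of one series can favour different coregulators. The evidence is limited and reports disagree, so check before paying for libraries.

Titrate all three, initially no higher than 1 µM, with your intended medium and timing. Include replicates, vehicle and a full T0901317 curve. Compute 100 × (compound − vehicle)/(T0901317 maximum − vehicle), and pick a ligand whose value at 100 nM is negative beyond replicate error. A positive value means induction, whatever the vial says. Confirm your choice with endogenous ABCA1 mRNA and viability.

If TR-FRET is available, SRC1 recruitment to LXRβ provides supporting evidence of activation, though the cells determine its size. Corepressor assays alone cannot give direction. When reading the sequencing data, remember that other promoters may respond differently, that T0901317 also activates PXR, and that GSK2033 reportedly activates PXR, FXR and RXR.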